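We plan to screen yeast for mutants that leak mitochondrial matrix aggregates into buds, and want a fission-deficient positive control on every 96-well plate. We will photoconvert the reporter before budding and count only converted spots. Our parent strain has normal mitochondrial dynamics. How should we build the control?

Aggregates made afresh in buds won't confuse you, since they will be unconverted. What matters more is that you will remove one mechanism and judge by final location, which another mechanism may preserve. Lamins, the proteins lining the nucleus, show this: a mutant that assembles badly can still sit at the rim, held by its lipid anchor.

Here the substitute anchor is the mitochondrial net formed when fusion runs unopposed. It concentrates aggregates, so plain dnm1Δ can retain them as well as wild type or better, making a sound screen appear broken.

Build dnm1Δ fzo1Δ, which remains tubular. Remove DNM1 before FZO1 to avoid losing mitochondrial DNA, and add the reporter last. Also make dnm1Δ mgm1Δ, which probably interrupts the matrix and so tests the clustering left within it. Expect that strain to leak most, but measure both before setting your hit threshold.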